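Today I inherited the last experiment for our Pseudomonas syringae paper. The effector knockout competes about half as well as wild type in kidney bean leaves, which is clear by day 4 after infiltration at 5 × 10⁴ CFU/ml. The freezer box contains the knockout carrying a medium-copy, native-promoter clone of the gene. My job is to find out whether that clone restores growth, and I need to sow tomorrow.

I should sow enough for days 4, 7 and 14, and make day 14 the primary endpoint. Stopping when the defect appears could miss rescue, which may remain absent or incomplete for the first week.

At all three harvests I'll measure knockout and complemented strain, each mixed 1:1 with wild type, as log(leaf ratio ÷ inoculum ratio). I'm looking for the complemented value to rise significantly above the knockout's, toward zero, while the knockout's stays negative.

Support for that timing is slim, so I'll verify that our wild type has long plateaued by then.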